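Three layers can form, dear student, when plasma is extracted with detergent and plenty of ammonium acetate: water, detergent, then water again. Someone expecting two pours off the top and calls the rest extract, recording too large a volume because salty water is still underneath.

Think also of ANGPTL3, a blood protein that inhibits a lipase when three of its chains assemble. Standard antibody tests respond to lone chains as well, and so exaggerate the active supply. Both methods collect more than their label admits, however reproducible the numbers.

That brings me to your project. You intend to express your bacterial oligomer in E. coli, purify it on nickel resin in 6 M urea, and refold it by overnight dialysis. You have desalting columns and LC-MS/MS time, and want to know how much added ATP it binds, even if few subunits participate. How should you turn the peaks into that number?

You too will be gathering a whole pool to learn about one part of it, and the scarcer that part, the more the remainder distorts it. Newly bound ATP is your detergent layer, or your three-chain form. Whatever nucleotide the protein already had would be collected with it, and you might announce binding that never occurred. No syringe or antibody can sort old ATP from new, so you must measure the starting amount.

Surprisingly, 6 M urea and repeated dialysis can leave ATP and ADP on a protein, probably from the host. I know of this only as traces in one protein, but traces could be your whole signal.

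Please divide each batch, incubating one portion with ATP and one without. Include ATP alone and buffer alone as their respective blanks. Desalt everything identically, measure recovered protein, and extract in 80% methanol with labelled standards. Subtract the blanks and convert to moles per monomer. Report both occupancies, and claim additional binding only if their difference exceeds replicate uncertainty.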